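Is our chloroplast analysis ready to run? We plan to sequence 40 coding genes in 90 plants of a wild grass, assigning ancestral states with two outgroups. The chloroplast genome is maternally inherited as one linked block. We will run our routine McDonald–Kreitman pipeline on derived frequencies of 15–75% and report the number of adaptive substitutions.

Nearly, but your pipeline selects variants by position and lets them speak for the rest. That fails when position depends on what is being measured. Cell migration assays have this trouble: counting only cells stuck beneath a membrane misses those that crossed and fell off.

Your uncounted variants are those above 75%. Without recombination, sweeps can haul weakly deleterious mutations through that range to fixation. Excluding them makes constraint look tighter, and adaptation commoner, than it is. The evidence comes from constant-size simulations, so for wild chloroplasts this is a suspicion.

Calculate the non-synonymous to synonymous ratio for low, middle and high frequencies, with whole-sequence bootstraps. If the low class clearly exceeds the middle and there is evidence of sweeps, retain all unfixed variants from 15% upward. Similar low and middle ratios with a high-frequency amino acid excess suggest competing beneficial mutations and favour your present window, though bottlenecks might mimic this. Dominant background selection can depress both estimates. Add this diagnosis, and report both windows.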